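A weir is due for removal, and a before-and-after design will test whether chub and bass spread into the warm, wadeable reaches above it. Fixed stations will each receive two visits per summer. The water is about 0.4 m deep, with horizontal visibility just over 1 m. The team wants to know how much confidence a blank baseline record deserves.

A hasty seine baseline could turn overlooked residents into apparent colonists. With detection probability p, one visit misses residents with probability 1 − p, so two independent visits miss them with probability (1 − p)².

Snorkeling often doubles or triples detections of these fishes over a small seine. Hypothetically, raising p from 0.25 to 0.5 cuts false blanks from 56% to 25%. Marginal clarity lowers p for both methods, while added depth raises only snorkeling's. Therefore, snorkel in both periods wherever visibility exceeds 1 m. Evidence covers few species, so verify locally by seining after some swims.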